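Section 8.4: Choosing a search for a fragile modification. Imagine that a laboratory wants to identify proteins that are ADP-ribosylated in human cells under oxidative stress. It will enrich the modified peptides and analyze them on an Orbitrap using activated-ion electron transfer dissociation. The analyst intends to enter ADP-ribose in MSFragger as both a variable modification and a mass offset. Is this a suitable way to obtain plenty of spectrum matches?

A hybrid search like this is the usual way to cover both retention and loss of a modification, but it can cost matches. That happens with human phosphopeptides under Orbitrap HCD at NCE 35–37, where labile offsets alone identify more spectra. These peptides, however, carry ADP-ribose and will be fragmented by activated-ion electron transfer dissociation. For such spectra, fully labile searching finds fewer matches, and hybrid or conventional searching is preferred. The analyst should keep ADP-ribose as both a variable modification and an offset, run the search as planned and filter to 1% FDR.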